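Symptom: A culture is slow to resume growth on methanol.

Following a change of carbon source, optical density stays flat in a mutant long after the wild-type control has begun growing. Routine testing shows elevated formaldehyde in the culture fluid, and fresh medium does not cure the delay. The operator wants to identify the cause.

Possible causes: Formaldehyde may be accumulating until it overflows, or it may be escaping from cells whose contents are normal. Both enrich the fluid and both can accompany a lag, so further fluid testing alone cannot separate them.

Test: Measure the cellular pool and viability together. Set up mutant and control at roughly OD600 0.2, with matched lanthanide levels, since these metals can lower internal peaks. Collect 5 mL every two to three hours, plating a separate aliquot. Centrifuge promptly, aspirate completely, and bead-beat in a noted volume of buffered saline, cooling between bursts. React cleared lysate with an equal volume of 34 mM alkaline Purpald for 20 minutes, develop with periodate, and compare with standards at 550 nm. Divide the amount in the whole lysate by the summed volume of the harvested cells.

Interpretation: Suspect toxicity when the pool exceeds the control's and viability drops. Suspect carbon loss when both are normal and external formate is also high. Neither pattern proves causation, and wild type itself spikes briefly, so avoid fixed cutoffs.

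Weak signal: Use less buffer and check recovery of added formaldehyde.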